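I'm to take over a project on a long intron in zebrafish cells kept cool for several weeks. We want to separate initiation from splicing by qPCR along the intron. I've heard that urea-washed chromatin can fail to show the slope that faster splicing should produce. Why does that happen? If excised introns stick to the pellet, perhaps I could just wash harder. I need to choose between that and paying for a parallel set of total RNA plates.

The cause isn't settled. Slowly degraded lariats might stay on chromatin and offset the nascent gradient, but a treatment that slows lariat degradation can also give a false impression of retention. A harsher wash would stake my project on one explanation. That the slope can go missing in a chilled plant intron is enough reason for me to check these cells.

What I need most is the warm control's total RNA profile, calibrated against genomic DNA. If it drops from 5' to 3', degradation is faster than elongation and cancellation is unlikely. At unchanged speeds, I would then read a 3'-rising cool/warm total ratio as slower splicing. Otherwise I must allow for cancellation.

I'll fit both fractions' ratios with S(x) = F[(L − x)/v + 1/ks + fx/kd]. My symbols are position x, intron length L, initiation F, independently constrained elongation v, splicing ks, lariat degradation kd and lariat fraction f, which is 1 for total RNA. I'll compare chromatin f = 0, one fitted f for both temperatures, and a changing kd. To claim altered splicing, I'll want spliced/unspliced divided by mRNA half-life to shift the same way.

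I'll keep the wash as it is and order the extra plates.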